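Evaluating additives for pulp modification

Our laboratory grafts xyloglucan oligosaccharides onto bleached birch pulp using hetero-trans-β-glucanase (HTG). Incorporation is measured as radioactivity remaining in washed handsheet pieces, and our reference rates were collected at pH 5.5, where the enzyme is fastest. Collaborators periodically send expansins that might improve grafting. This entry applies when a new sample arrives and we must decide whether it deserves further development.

A quick test under reference conditions could reject a useful expansin, because stimulation can fade to nothing at HTG's optimum.

1. Test pH 4.5, 5.5, 6.0 and 6.8, each in triplicate with and without the sample. This is the essential step. EXLX1 tends to help most at 4.5, but evidence is sparse, so scan every new protein.
2. Verify pH in scaled-up mixtures, because storage buffers move it.
3. Use 0.4 µg expansin per 20 mg handsheet and an incubation that is linear at every pH, since plateaus conceal rate differences.
4. Stop with formic acid. Strip adsorbed label in 6 M NaOH for 12 hours at 20°C and one hour at 100°C, using alkali-resistant vessels and face protection. Rinse overnight, retaining all fibres, then dry and count.
5. Deduct inactivated-enzyme blanks and record both relative and absolute rate gains, because weak baselines exaggerate the former.
6. At a responsive pH, confirm dose dependence, no product without HTG, persistence in excess albumin and no stimulation with a soluble donor. These checks argue against contamination and nonspecific protein effects.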